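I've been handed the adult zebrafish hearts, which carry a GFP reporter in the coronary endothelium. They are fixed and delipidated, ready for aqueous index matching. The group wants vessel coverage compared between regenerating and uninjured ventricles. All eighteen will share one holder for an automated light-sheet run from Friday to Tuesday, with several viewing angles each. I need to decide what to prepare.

The last hearts will wait four days, and GFP fades at room temperature even unlit, so turning down the laser won't stop them from looking falsely vessel-poor. I'll put 1% (w/w) EDTP (Quadrol) in the matching medium, 1 g per 99 g, and use that for the agarose and chamber too, so it can't wash out. It should brighten GFP and slow the loss. Protection is partial and I can't assume it transfers to hearts, so I'll first compare spare slices over four days against pH-matched medium without it.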